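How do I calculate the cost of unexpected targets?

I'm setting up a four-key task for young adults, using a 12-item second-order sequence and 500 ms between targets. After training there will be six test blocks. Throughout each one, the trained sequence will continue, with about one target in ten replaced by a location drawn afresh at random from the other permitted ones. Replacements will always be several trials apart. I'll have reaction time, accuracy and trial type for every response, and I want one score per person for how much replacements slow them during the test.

Best answer: Compare each person's replacement trials with their ordinary trials from the same blocks, pooling across the test. That ordinary subtraction suits your design.

Pooling needs more care when a whole block switches to a new repeating sequence with the same rules. There, young adults' anticipatory gaze can start shifting towards the new sequence within about two or three repetitions, and back as quickly afterwards. If reaction times also recover, a block average understates the initial disruption. Your replacements are isolated and drawn afresh each time. There is no second repeating sequence to adjust to, and no return block in your baseline.

Here are the steps.

1. Label every test trial as ordinary or replaced, and remove errors. Apply the same rule for implausible reaction times to both types, and fix that rule before looking at the results.
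2. Set aside the two trials after each replacement. In a second-order sequence, the previous two locations predict the next, so those trials lack their usual context and make a poor baseline.
3. Check that the two trial types cover the four keys in similar proportions, and treat immediate repeats and reversals alike in both. Otherwise, easy or awkward movements could contribute to the difference.
4. For each person, find the median reaction time of the remaining replaced trials and of the remaining ordinary trials. Both types are spread through the same blocks, so general practice and fatigue bear on both.
5. Calculate cost = replaced median − ordinary median. A positive value means that the person was slower when the target departed from the trained sequence.
6. Calculate error rates for both types as well, so that you can see whether people traded accuracy for speed.

Scoring just the opening trials would leave you with very few replacements and a much noisier estimate. Use all six blocks, and report the group's mean cost with its confidence interval.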